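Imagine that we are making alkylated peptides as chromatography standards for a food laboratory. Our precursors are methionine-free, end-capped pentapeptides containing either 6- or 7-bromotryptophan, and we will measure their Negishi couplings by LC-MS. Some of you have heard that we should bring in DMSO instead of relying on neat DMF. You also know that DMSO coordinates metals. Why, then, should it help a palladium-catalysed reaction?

It probably helps by getting the peptide into solution. Pentapeptides of this kind that dissolve poorly in DMF often give little product there, while DMSO dissolves them and improves coupling. It may instead act on organozinc formation or on coordination at palladium, so the cause is unsettled. We can choose our solvent either way, by how much product forms.

Notice that I said product. Conversion also counts peptide that has merely lost its bromine, and that happens even when everything is dissolved. A methionine-containing 7-bromo sequence mainly debrominates in either neat solvent, which is why it matters that ours have no methionine.

Now for the bench work. First, stir 16 g of zinc in 100 mL of 2% HCl for about 4 minutes. Wash it quickly with water, ethanol, acetone and dry ether, and dry it under vacuum at 100 °C for an hour. Store it under inert gas and redry it for 30 minutes before use.

Second, degas one equivalent of peptide in its anhydrous solvent with argon for 30 minutes.

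Third, hold 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 under argon for 10 minutes. Add solvent, then 4.0 equivalents of alkyl iodide, then the peptide. A solid iodide goes in earlier, with the zinc.

Fourth, purge for 5 minutes, seal, and stir hard at 40 °C for 24–48 hours.

Finally, cool, centrifuge, purify by reversed-phase HPLC and check by NMR. If your partner is protected iodoalanine, it can leave contamination invisible to LC-MS. Two equivalents and careful purification largely remove that, for a small loss of conversion.

The choice that matters most is the solvent. For our standards, we will start the 6-bromo precursors in 3:2 DMF/DMSO, where we expect plenty of product and little debromination, and the 7-bromo precursors in neat anhydrous DMSO.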